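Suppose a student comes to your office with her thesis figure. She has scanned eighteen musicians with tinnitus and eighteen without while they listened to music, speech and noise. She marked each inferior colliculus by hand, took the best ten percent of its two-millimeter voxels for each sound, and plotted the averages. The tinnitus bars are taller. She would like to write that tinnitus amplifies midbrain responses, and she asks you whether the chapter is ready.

What should catch your eye is ten percent of something so tiny. A template colliculus has around thirty voxels, which leaves you three. Draw a little more generously and different voxels may win. You might think that happens equally in both groups, but the border can affect patients more. Give everyone the same template and a fixed voxel set, and her gap could close without a single new scan.

So what do you tell her? First, and above all, get two borders, because the border seems to count for more than the ranking. She needs an atlas template and hand markings made blind to group, and she should name her primary analysis before rerunning anything.

Inside each border, she picks the top tenth twice, once by each sound's t-statistic and once by an omnibus F-test of all sounds against baseline. That F-selected set is the one for connectivity or for comparing speech with music, since otherwise she may be comparing different tissue. Have her add a whole-mask mean as a check on selection bias.

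Now she converts everything to percent signal change: one hundred times the mean condition coefficient, divided by the mean baseline signal of the same voxels. She keeps the musicians and the model constant, switches one choice at a time, and reports both means, the gap and its confidence interval for every version.

What if significance disappears? Has she shown that the border treats the groups differently? Not yet. She must take hand minus template for each musician and compare those differences between groups. If versions disagree, she also compares mask size, registration and temporal signal-to-noise across groups, and checks whether the winning voxels are really in the nucleus.

She can be firm if direction and rough size hold across borders, remembering that reduced sound tolerance might be responsible. If they don't, she writes "method-dependent." Our evidence here is slim, and it doesn't tell us the template is right. That is why she checks her own data.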